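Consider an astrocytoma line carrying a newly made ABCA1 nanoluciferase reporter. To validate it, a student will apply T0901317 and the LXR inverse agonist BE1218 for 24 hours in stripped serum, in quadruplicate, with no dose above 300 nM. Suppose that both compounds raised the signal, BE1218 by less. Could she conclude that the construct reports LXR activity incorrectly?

The spurious nanoluciferase activation seen with some LXR ligands is an unlikely explanation, since it appears above 1 µM.

The inference instead hangs on a control whose expected direction comes from its name. Compounds classed together, even on one scaffold, can move a promoter opposite ways, probably through different preferences for coregulators. A faithful assay can then appear to fail.

BE1218 partially activates the ABCA1 reporter in astrocytoma cells, whereas its relatives GSK2033 and SR9238 suppress it. The evidence is modest and at odds with earlier reports, but the supposed result fits it, and she could be discarding a good construct.

She should classify the controls by their responses in this line. That means curves for all three sulfones up to 1 µM, with vehicle set to zero and the T0901317 maximum to 100, checked against endogenous ABCA1 mRNA. A lower positive plateau, supported by SRC1 recruitment to LXRβ, would mark BE1218 as a partial agonist. Her suppression control should be a ligand that scores below zero.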